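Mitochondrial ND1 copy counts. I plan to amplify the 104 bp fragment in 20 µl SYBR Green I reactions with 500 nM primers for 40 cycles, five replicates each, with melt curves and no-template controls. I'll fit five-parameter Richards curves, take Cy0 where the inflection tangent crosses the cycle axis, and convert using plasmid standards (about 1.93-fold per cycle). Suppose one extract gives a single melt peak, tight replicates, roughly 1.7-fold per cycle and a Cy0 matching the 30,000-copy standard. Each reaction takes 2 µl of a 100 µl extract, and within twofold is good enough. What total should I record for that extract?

I should record no total yet. The nominal value, 30,000 × 50 = 1.5 million copies, could be roughly tenfold too low.

Cy0 partly compensates for poor efficiency because a shallower tangent crosses the axis earlier. Here that recovers only about one cycle, whereas sustained amplification at 1.7 rather than 1.93 delays the curve by roughly five or six. Over about 20 cycles, (1.93/1.7)²⁰ is about 13, far outside my twofold tolerance. Tight replicates and a single melt peak cannot exclude consistent inhibition.

I'll rerun at 1:10 and 1:100, repurifying if necessary, and record a total once efficiency matches the standards and the dilution-corrected counts agree.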